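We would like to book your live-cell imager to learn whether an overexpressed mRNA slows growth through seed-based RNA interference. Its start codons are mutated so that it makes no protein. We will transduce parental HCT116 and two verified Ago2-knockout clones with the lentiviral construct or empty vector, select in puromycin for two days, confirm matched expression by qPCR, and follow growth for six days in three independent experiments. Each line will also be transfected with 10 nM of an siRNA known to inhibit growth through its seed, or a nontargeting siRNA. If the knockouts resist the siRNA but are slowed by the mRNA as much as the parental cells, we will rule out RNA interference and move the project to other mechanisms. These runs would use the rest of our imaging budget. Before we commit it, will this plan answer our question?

The comparison is well protected against several ordinary artifacts. Empty vector undergoes the same transduction and puromycin selection, so lingering stress from either should largely cancel. The nontargeting siRNA accounts for transfection toxicity, two knockout clones reduce the risk of a clonal peculiarity, and qPCR excludes a gross difference in expression. Residual translation from a non-AUG codon is possible, but it would be one of the other mechanisms and would not cause RNA interference to be wrongly rejected.

The harder issue is whether losing Ago2 removes seed-based repression. Ago2 is distinctive for efficiently cleaving extensively paired targets. Seed-based silencing needs no cleavage, because it works by recruiting TNRC6 proteins, which Ago1, Ago3 and Ago4 also do. Those Argonautes remain in the knockouts and can take up small RNAs that Ago2 would otherwise have carried.

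Does resistance to the siRNA close that gap? It shows that one synthetic duplex, delivered once and diluted as the cells divide, needs Ago2 to slow growth. Such a duplex may depend on Ago2 for efficient removal of its passenger strand, or may simply fall below an effective dose when the Argonaute pool shrinks. Fragments of a continuously transcribed mRNA would arise by another route, be replenished for all six days, and need not share either limitation. The knockouts could therefore resist the siRNA while the mRNA slowed them through Ago1 and Ago3, although evidence for such a split between transfected and expressed RNAs is mixed across laboratories. That is precisely the pattern the plan treats as grounds for abandoning RNA interference.

Equal slowing would make the hypothesis somewhat less likely, and how fully the other Argonautes would compensate is uncertain. Their overlapping function is well established, however, so the firm conclusion would extend only to Ago2 being dispensable. The booking should wait until the Ago2 knockouts can be replaced with cells in which the shared pathway is disabled, using a TNRC6-derived peptide that blocks recruitment by all four Argonautes. Once a seed-match luciferase reporter confirms that repression is lost, which requires no imager time, the remaining budget can be committed.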